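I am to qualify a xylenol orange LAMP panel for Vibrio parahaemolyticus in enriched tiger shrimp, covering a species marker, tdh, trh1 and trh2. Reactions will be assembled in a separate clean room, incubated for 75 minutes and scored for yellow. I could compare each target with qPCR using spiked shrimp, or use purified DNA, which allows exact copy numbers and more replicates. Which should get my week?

Carryover is everyone's first fear with LAMP, but the separate setup room answers that. I am more concerned that a positive must do two things: make DNA, and make enough acid to turn a dye.

Whenever a score demands something beyond the event itself, real events go uncounted. Corals given the solvent dimethylformamide can eject their digestive filaments, for unknown reasons, while neither bleaching nor dying, so anyone scoring only those outcomes calls them unstressed.

My equivalent of bleaching is a fall from about pH 8.5 to below 6.7. A weak reaction that stops short would let me clear contaminated shrimp.

So I'll use the spiked shrimp. One primer set can amplify without yellowing in food extract even though it matches buffered LAMP on purified DNA. I'll spike replicate target-free portions in tenfold steps from 1 to 10,000 CFU, enrich and extract normally, and compare colour, gel and qPCR for every target. A ladder from a tube that never yellowed means the readout failed. Any target with a worse colour limit will have its negatives retested by qPCR whenever the species marker is positive.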